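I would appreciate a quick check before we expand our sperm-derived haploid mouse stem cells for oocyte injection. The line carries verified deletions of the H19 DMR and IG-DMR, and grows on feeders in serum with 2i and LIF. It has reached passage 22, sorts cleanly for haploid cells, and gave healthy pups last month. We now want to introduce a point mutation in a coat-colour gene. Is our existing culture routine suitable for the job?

Yes, carry on with your established medium. Culture conditions become a concern when a line depends on paternal methylation at H19 and IG-DMR, which fades in 2i and, more gradually, in serum with a2i. Such lines need a2i/LIF throughout and an early move out of serum. In yours, both regions are deleted. The deletions stand in for the methylated state, and no medium can erode them. Edit as planned, confirm the mutation and karyotype in each clone, sort for haploid cells, and inject with the parental line as a control.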